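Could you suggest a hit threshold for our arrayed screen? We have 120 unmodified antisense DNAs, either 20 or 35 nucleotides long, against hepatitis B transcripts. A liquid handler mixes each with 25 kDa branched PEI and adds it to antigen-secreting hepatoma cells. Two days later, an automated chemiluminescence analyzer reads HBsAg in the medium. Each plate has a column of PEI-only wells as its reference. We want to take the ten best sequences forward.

Change the reference wells before choosing a threshold. Short DNA bound to branched PEI can reduce secreted HBsAg regardless of targeting, whichever instrument reads it. Free PEI lacks this activity, so an ineffective 35-mer could score around 50% inhibition on your plates.

1. Put non-targeting 20-mer and 35-mer complexes on every plate, with the library's strandedness, backbone, dose and PEI-to-DNA mass ratio.
2. Score each candidate as 1 − T/C, where T is its signal and C is the mean for controls of its own length. This assumes multiplying effects, so include untreated wells and list both signals against those too.
3. Shortlist scores that exceed the scatter among control wells, then titrate candidates and controls together. Background tends to vary with dose at 20 nucleotides but may stay flat at 35.
4. Advance sequences that also lower their target RNA and work in a second carrier, with uptake verified by a fluorescent oligo.

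Viability and HBeAg counterscreens can both look normal for these false hits. Evidence for the background's size is limited, so let your own plates determine it.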